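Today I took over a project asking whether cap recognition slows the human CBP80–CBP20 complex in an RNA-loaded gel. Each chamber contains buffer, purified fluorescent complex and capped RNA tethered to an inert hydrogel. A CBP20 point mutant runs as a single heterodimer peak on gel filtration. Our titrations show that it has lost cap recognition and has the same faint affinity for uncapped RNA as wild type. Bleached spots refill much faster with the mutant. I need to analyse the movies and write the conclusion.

My first question is whether the mutation could have released the complex from something besides the cap. That is a real danger in nuclei, where a mutant can assemble properly yet lose contact with a slow partner such as RNA polymerase II. Faster recovery then gets blamed on the wrong interaction, and partner pull-downs are needed to catch the mistake.

These chambers, however, hold only purified complex, RNA and an inert support. There is no cellular partner to lose. Our own titrations also establish that cap recognition is gone while background RNA binding is unchanged. I can use the straightforward comparison.

For each movie, I will subtract background from the spot and a reference region, take their ratio, and scale it to the prebleach mean. I will read off the half-recovery time t½ and estimate apparent diffusion as 0.22w²/t½ for a uniform circular spot of radius w. If the difference holds across chambers, I will conclude that cap recognition slows the complex in this gel.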